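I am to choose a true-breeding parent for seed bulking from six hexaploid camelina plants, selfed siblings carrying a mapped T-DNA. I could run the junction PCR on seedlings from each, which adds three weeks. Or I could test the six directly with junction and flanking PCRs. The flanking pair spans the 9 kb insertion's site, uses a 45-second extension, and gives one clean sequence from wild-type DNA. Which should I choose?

The quicker route has me identifying a product by its position, in a sample full of close relatives. Whenever related molecules travel together, the band gets credited to whichever was expected. A guanine-rich DNA strand folded on itself can run alongside assemblies of several strands, and be counted as one of them.

My relatives are the homeologs, the corresponding loci in the other subgenomes. In wild-type DNA the perfectly matched target can outcompete them, so the clean read settles little. In a homozygote both target copies are too long to amplify, and a homeolog may supply a band of the same size. I would score that plant hemizygous and discard the very parent I want.

I'll spend the three weeks and test about 16 unselected seedlings per plant. A normal hemizygote has a 99% chance of giving at least one negative, while a homozygote gives none. Before believing any two-band call, I'll sequence that plant's own flanking product and compare it with all three subgenomes. Homeolog bases would indicate a probable homozygote. If the products are on target and there are still no homozygotes after I extend the search to twelve carriers, I'll suspect an abnormal insertion and bulk another line.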